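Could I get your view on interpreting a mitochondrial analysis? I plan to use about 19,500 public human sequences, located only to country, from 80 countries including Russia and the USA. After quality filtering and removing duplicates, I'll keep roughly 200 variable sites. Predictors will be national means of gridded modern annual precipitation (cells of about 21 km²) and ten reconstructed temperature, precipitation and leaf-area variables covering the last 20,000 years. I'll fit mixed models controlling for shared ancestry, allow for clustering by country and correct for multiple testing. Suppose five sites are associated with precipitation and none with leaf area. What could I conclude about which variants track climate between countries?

Would a representative location, such as the capital, tell a different story from national means? It could shift Russia or the USA, but most countries are much smaller, and the contrasts across 80 countries, from deserts to wet tropics, should keep the ranking broadly similar. National means also suit a between-country question, so I'd keep them. Mitochondrial sites are inherited together, so five hits may represent fewer independent signals, and association alone doesn't establish selection.

You can conclude that variants at those five sites track national precipitation after your ancestry adjustment, and that none detectably tracks leaf area at this resolution.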